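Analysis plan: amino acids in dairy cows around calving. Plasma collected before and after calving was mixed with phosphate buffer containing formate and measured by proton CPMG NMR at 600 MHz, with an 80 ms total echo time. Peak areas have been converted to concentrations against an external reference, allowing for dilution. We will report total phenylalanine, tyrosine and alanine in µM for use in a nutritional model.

Areas alone underestimate totals, because fast-exchange protein binding removes CPMG signal. It broadens each peak in step, so we will measure one resolved line's half-height width per metabolite in every spectrum and in matched protein-free standards. Excess width, in Hz, is the metabolite's sample-minus-standard difference, less the same difference for formate, which tracks shimming. We will calculate:

Total = Visible × (1 + 0.567 × excess width).

The slope is empirical and specific to these settings, so we will check its transfer to our instrument and cattle plasma against methanol-extracted aliquots.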